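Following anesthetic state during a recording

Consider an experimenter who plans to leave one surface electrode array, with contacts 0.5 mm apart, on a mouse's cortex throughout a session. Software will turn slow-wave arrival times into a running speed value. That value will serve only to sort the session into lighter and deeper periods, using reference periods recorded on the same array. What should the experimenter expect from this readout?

The speed value here serves only as a marker of state on a single array. It must distinguish the reference states reproducibly, but it need not equal the speed at which activity crosses the tissue.

A claim about propagation itself would demand more. In calcium imaging of anesthetized mice, coarser sampling can make slow waves appear more planar and reverse which condition has the higher local speed. Anyone concluding that waves really travel faster in one state should therefore reanalyze fine recordings at progressively wider spacings. Sorting periods on one array involves no such conclusion, and the labels would remain useful even if another grid ordered the speeds differently.

The experimenter should expect values specific to this array and its software. Occasional very large values are also normal, because local speed is the reciprocal of the arrival-time gradient's magnitude, which approaches zero when contacts activate almost together. A median over several waves limits their influence.

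The ordinary procedure is appropriate: keep the settings fixed, compare each period with the references, and use apparent speed as the state marker.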